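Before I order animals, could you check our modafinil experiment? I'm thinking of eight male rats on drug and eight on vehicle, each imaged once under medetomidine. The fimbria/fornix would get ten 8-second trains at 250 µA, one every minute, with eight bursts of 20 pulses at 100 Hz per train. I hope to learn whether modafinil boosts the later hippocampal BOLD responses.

Allow for eight per group becoming about four. With those settings in medetomidine-sedated male rats, around half of sessions show a long-lived first hippocampal response and the remainder a short one. Long-lived sessions have greater late responses as well, so a lopsided draw could hand you an apparent boost.

Ask someone unaware of dosing to overlay the dorsal hippocampal curves from the stimulated side, each normalized to its initial baseline, and note which return before the second train. List those counts for drug and vehicle.

Next, score trains five to ten as 100 × (signal / baseline − 1), each against its own preceding 12 seconds, and average per rat. Pool if everyone shows the same pattern or the two classes score very similarly under vehicle. If they differ, or you can't judge, compare drug with vehicle inside one class. Give the pooled answer too, as selecting a class can distort things should modafinil influence the pattern.

If your power calculation calls for eight per group in that comparison, order about sixteen per group.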